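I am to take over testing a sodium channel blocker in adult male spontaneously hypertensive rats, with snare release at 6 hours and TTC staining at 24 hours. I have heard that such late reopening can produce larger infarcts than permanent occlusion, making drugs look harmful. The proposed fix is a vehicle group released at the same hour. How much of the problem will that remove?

It removes the false blame on the drug, because both groups undergo the same reflow. It won't shrink the infarcts, and I shouldn't expect edema correction to eliminate the excess either. I'll allow for about 1.5 times the permanent volume, but since labs disagree, I'll check ours with a randomized, blinded pilot of real versus sham release. Nor will matching tell me whether extra tissue ultimately dies, which needs an endpoint at 7 days or later. I'll keep a permanent group and score the blocker against the released vehicle rats.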